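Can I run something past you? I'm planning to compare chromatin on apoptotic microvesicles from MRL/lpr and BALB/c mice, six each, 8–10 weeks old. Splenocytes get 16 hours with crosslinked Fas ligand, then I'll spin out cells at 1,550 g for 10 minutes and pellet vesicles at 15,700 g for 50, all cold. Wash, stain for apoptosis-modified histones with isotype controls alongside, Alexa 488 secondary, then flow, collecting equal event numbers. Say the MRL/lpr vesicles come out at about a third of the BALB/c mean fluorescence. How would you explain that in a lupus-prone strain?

Fas ligand kills by clustering Fas, and lpr is an insertion in the Fas gene that leaves very little receptor on the cell. Your treatment will drive apoptosis in susceptible BALB/c splenocytes, while the MRL/lpr cells will barely respond.

You'll still get MRL/lpr vesicles, from ordinary shedding and the spontaneous death that splenocytes undergo overnight, but the Fas-induced ones will be largely missing. Collecting equal event numbers hides the difference in yield, and a smaller share of chromatin-bearing vesicles could easily cut the mean to a third. So I'd put that result down to failed induction, and wouldn't infer anything from it about chromatin modification in lupus.

I'd switch to a trigger that bypasses Fas, such as staurosporine, include untreated cultures, and use annexin V with a viability dye to harvest both strains at comparable stages of death. Then report vesicles per cell, the percentage positive and the brightness of the positives separately. If you need Fas ligand specifically, use MRL/MpJ mice, which have the autoimmune-prone background with working Fas.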